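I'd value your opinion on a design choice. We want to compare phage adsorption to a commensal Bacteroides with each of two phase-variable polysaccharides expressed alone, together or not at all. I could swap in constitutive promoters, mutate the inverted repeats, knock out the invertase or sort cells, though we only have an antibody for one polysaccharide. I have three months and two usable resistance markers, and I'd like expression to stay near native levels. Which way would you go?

I would mutate the inverted repeats, locking each native promoter ON or OFF. That keeps expression near native ON levels and needs no antibody. Constitutive promoters alter the level, sorted cells switch back, and deleting the invertase can freeze other loci too, as with Mpi in B. fragilis.

Use markerless allelic exchange so that you can reuse your markers. For each locus, build ON and OFF alleles with about 1 kb flanks, removing one repeat while sparing the promoter. Two rounds, at roughly three weeks each, give all four strains and leave time for cloning and assays. Keep two independent clones of each, and if OFF proves leaky, delete the biosynthetic genes.

The main risk is that two ON promoters may not give two polysaccharides, because UpxZ proteins inhibit other capsule loci. Test the double early, using your antibody for one product and RT-qPCR well into the operon for the other, ideally backed by a polysaccharide gel. If one is silenced, you may need to delete the responsible upxZ. Check whether the double OFF makes another capsule instead.

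For adsorption, use cultures at matched density and an MOI near 0.01, measuring free phage over 20 minutes alongside a cell-free control.

If cloning stalls and one invertase flips both promoters, deleting it is a reasonable fallback, provided the other loci match. Deletants tend to share the culture's dominant orientations, so screening alone may miss the rare combinations. To get those, return the invertase to one deletant on a replicating plasmid, which may even out the bias. Once PCR shows both orientations well represented at each promoter, cure the plasmid and type single colonies.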